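What if the baseline responds too? Some protein sensors subtract the voltage of a control electrode. For unknown reasons, protein contact can raise that voltage, so subtraction erases a real rise at the sensing electrode.

Immunologists may divide a displayed protein fragment's signal by the total of its carrier on the cell surface. Degrading the source protein can raise both, probably because carriers are short of fragments, so the increase is understated. Both corrections remove part of the answer.

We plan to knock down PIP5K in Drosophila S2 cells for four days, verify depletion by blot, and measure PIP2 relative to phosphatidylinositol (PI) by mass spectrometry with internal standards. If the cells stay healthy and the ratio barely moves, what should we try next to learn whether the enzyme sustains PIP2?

PI, like the electrode and the carrier, is exposed to the experiment, and a reference that follows the signal conceals it. Combined PIP5Kα/γ knockdown can lower PI in viable mammalian epithelial cells. In flies this is only a suspicion, but it would make lost PIP2 look maintained. Before searching for a compensating enzyme:

1. Compare PI against its internal standard and cell counts in identically seeded cultures.
2. If it shifts, report each lipid against its standard and cell input.
3. Allow roughly 16 × (CV/d)² replicates per group, for coefficient of variation CV and fractional change d. Call unresolved changes undetermined.
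4. Try a 30-minute inhibitor dose series, confirming activity against the fly enzyme and rechecking PI.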